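A calcium indicator is meant to tell you when a neuron fires. Yet express a sensitive, slow one strongly in the mouse dentate gyrus, and those normally quiet cells become more excitable, possibly because it buffers calcium. Seizures can follow weeks later.

An actin reporter is meant to show you how a cell moves. In fly pupae, though, Utrophin-GFP slows migrating fat cells, probably by stabilising their filaments, and GMA-GFP changes their speed while the pictures look normal. In both fields, the observer's tool has joined in the process.

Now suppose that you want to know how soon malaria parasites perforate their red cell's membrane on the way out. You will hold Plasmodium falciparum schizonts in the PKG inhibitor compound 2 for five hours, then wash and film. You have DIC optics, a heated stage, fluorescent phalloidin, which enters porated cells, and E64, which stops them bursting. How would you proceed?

One of those conveniences acts on the machinery you're timing, and whatever does that can change its pace in every dish, controls included. E64 would be your indicator, and poration your firing or crawling.

The analogy can't give you the direction, but experience suggests a delay. E64 can roughly double the time to vacuole rupture and poration, for unknown reasons, so you could report a drugged schedule as normal.

Don't hunt for a gentler version. Wash into 37°C medium containing phalloidin and no E64, time from washout, and start filming within 4.5 minutes. Pilot to 30 minutes, with rapid frames, since poration precedes bursting by seconds. Labs disagree about the delay, so check it in a separate E64 dish, and take your timings from the dish without it.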